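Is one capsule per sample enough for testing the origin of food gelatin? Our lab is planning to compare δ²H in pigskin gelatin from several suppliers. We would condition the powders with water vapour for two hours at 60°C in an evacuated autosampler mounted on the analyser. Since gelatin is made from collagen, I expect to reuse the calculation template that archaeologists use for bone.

**Best answer:** Use two, because that template may assume that 17–25% of the hydrogen exchanges. With your settings, gelatinised collagen from archaeological bone in hyperarid regions shows only about 6%. Reports from different labs conflict, and modern skin gelatin may behave differently, so find out what your own setup gives. The wrong fraction can move δ²H by tens of per mil.

Start with two 0.3–0.4 mg portions of each powder. Equilibrate them separately with waters about 1000‰ apart, remove leftover vapour and keep air out until analysis. State your fractionation factor α, then work out:

f = (δheavy portion − δlight portion) / [α(δheavy water − δlight water)]

δnon-exchangeable = {δtotal − f[α(δwater + 1000) − 1000]} / (1 − f)

To see whether the settings suit pigskin gelatin, compare replicates of a few powders against a longer treatment with matching final drying. Should f increase, try extending the time for powders and standards until it flattens out. Then compare suppliers using values corrected with each powder's own fraction.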